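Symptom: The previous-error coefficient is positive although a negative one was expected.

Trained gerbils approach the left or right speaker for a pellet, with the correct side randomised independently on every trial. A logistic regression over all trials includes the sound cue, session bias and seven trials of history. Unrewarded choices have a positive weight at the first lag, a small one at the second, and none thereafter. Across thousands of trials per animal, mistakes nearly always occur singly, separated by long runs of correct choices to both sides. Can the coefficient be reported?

Yes, report it as a brief tendency to repeat the failed choice. A positive weight is misleading when animals drift into episodes of favouring one side and ignoring the sound. That produces clustered errors, weights that barely fade with lag, and repetition that climbs over successive errors, and it calls for separating engagement states with a hidden Markov model. Your gerbils make isolated mistakes amid accurate choices to both sides, and the weight fades promptly, so that explanation does not fit. Keep the pooled regression, and give error counts and an interval across animals.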